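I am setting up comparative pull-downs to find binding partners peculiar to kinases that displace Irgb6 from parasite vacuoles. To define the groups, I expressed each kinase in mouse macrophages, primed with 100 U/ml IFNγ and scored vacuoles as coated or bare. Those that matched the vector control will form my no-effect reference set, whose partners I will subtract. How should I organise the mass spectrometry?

Verify the reference set first, or you may subtract the very partners you want. Heavy priming can conceal inhibition, and coated-or-bare scoring overlooks thinner coats.

Dilute IFNγ stepwise down to 0.1 U/ml and find where control coating first becomes reliably measurable. Retest each reference kinase beside its inactive mutant there, at intermediate doses and at 100 U/ml. Record Irgb6 brightness minus background on vacuoles picked without viewing that stain. At each dose, calculate 1 − (active mean / control mean). Only kinases that stay near zero throughout belong in your reference pull-downs.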